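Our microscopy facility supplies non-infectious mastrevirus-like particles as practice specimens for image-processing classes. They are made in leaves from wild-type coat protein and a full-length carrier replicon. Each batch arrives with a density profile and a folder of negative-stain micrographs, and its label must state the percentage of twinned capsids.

1. Inspect the join in every pair. With full-length DNA, even wild-type protein makes "doubles" of two unfused shells, so counting all pairs inflates the percentage.
2. Accept only a straight, full-width junction as geminate, because this marks fusion. Log two rounded outlines as a double, and list unclear particles separately.
3. Label the batch with 100 × geminates/(geminates + doubles + singles). Density cannot substitute, because doubles band with geminates.
4. Have a colleague rescore the images blind, because this count is not a validated assay.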